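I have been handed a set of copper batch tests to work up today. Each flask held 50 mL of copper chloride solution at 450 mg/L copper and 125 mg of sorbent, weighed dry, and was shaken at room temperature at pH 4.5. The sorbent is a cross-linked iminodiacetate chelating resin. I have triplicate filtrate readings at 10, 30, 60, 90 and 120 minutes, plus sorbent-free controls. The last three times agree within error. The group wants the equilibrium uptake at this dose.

Is there any reason to distrust a two-hour run? There can be when a sorbent transforms in the test solution. ZIF-8, for instance, can take up copper and then give some back, settling roughly a fifth to a quarter below a repeatable 30-minute value even with sorbent in excess. Weak binding and framework collapse are the likely reasons. Laboratories do not all find this, so anyone using that material should check by following dissolved copper for a day.

My flasks, however, contain a cross-linked chelating resin. It binds copper strongly and is stable at this pH and temperature, with no crystalline framework to collapse. The cause of that release is absent, and the readings have already levelled off. The ordinary calculation will do.

1. I will check the sorbent-free controls against the starting concentration, so that precipitation or loss to the glass is not counted as uptake.
2. I will calculate q = (C₀ − Cₜ)V/m for each flask. With a volume of 0.050 L and a mass of 0.125 g, uptake in mg/g is 0.40 times the fall in copper concentration in mg/L.
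3. I will compare each value with the supply ceiling, C₀V/m, which is 180 mg/g. Anything higher would mean an error.
4. I will plot concentration against time with error bars to show the approach to the plateau.
5. I will average the uptakes at 60, 90 and 120 minutes within each replicate, and then calculate the mean and standard deviation across the three replicates.
6. I will report that as equilibrium uptake, stating the dose, starting concentration, salt, pH, temperature and contact time. Any published value I compare it with should have a similar contact time and copper-to-sorbent ratio.

I do not need to request longer runs or diffraction work. The data in hand answer the question.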